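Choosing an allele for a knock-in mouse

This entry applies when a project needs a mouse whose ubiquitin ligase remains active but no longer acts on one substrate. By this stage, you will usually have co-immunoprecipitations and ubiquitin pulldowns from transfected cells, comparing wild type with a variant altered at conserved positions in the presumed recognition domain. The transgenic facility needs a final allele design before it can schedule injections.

The usual choice is whichever variant gave the weakest signal. However, a damaged domain can disable a protein that manages well without it, so the mouse's phenotype could be credited to the wrong cause.

1. First test a version lacking just that domain, including any tandem copies. This separates absence from interference.
2. Place the cuts at the predicted edges of the fold and preserve adjoining linkers. Losing a linker can also abolish binding and mimic a requirement.
3. Assay binding and ubiquitylation separately at matched expression, since they can diverge. Include wild type, empty vector and inactive ligase to define full activity and background.
4. If the deletion works, hold the order. On necessity, it outranks the failed variant, though only for the substrate and conditions tested.
5. If it fails, shift the boundaries and check folding or self-ubiquitylation, because deletions can cause damage too.
6. Once a requirement is supported, choose a validated substitution at an exposed contact, which is less likely to disturb folding. Start here if the domain is structurally integral.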